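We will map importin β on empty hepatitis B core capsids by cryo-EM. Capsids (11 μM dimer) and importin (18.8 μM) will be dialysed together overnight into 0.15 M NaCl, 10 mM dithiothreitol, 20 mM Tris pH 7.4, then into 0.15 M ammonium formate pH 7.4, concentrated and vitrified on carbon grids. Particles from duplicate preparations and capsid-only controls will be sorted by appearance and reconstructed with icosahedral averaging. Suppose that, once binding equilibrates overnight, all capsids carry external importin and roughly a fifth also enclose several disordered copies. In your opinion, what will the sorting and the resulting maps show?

Let's begin by counting. At 120 dimers per capsid, we have about 90 nM capsids and roughly 200 importins for each. The 240 basic tails are only intermittently exposed, and crowding should limit the coat to perhaps a hundred importins, so the supply won't run out. Could the coat fall off during the second dialysis? Importin, at 97 kDa, stays in the bag, and ionic strength and pH barely change, so anything released can rebind. Concentration favours binding, and vitrification is too fast to undo it.

Next we ask whether the cargo is visible. The cavity holds roughly 8,000 nm³ and each importin occupies about 120 nm³, so five copies fill around 7% of it. That adds 0.5 MDa to a 5 MDa capsid, with a variable coat projected over it. Free importin contributes only about 0.3 molecules over the cavity in 50 nm ice before concentration, although concentration and adsorption to carbon will raise that. We therefore expect modest central darkening, with heavily loaded particles recognised and lightly loaded ones often missed.

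Finally, what does averaging do? It preserves mean density but erases the shape of anything that doesn't follow the symmetry. Flexibly tethered importins outside will be smeared and weak, while those inside will add a diffuse signal to that of the tails. We would need low contours and radial profiles, scaled against the controls, to see this properly.

So we should find importin-fringed capsids throughout, with a darker-centred minority of up to roughly a fifth and a blurred boundary between the classes. Both maps should show a well-defined shell with weak external density, probably near the quasi-sixfold pores where tails emerge. The darker class should also show featureless internal density above the control level. Neither map will resolve individual importins or give a reliable copy number.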